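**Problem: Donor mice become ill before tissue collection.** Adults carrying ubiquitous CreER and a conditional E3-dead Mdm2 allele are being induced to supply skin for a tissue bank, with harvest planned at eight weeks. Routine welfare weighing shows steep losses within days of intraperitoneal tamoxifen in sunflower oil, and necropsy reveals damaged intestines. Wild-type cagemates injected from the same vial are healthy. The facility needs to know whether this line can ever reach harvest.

The usual response is to blame the genotype because injected controls stayed well, but controls cannot reveal harm that requires both allele and injection. With p53 building up, intraperitoneal tamoxifen in oil can severely injure the gut of an otherwise viable mouse.

**Remedy:** Give the same doses subcutaneously, under an approved protocol. Evidence is limited, so start with a few donors, weighing daily and checking gut histology on days 5 and 10. Verify comparable recombination by allele-specific PCR, including in skin, to exclude survival through poor induction.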